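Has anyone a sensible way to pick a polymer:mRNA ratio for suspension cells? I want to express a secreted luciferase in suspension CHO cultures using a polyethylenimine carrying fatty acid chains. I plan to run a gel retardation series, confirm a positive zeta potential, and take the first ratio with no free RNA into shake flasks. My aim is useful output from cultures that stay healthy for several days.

Taking the first fully binding, positively charged ratio is the usual shortcut, and its flaw is that aggregates can pass both tests. With C14-PEI, a low ratio gives micron-sized material at around +40 mV that is more toxic and much brighter than a preparation with double the polymer. That finding comes from adherent lung cancer lines. One unproven explanation is settling onto the cells, but membrane disruption is another, so shaking your cultures is no guarantee.

Assess your own system at small scale. Call the first fully binding ratio R, and make R, 2R and 4R with equal RNA. Size each after complexation and in CHO medium. Then measure viability and luciferase, with untreated cells, polymer alone and cell-free medium as controls.

If R is larger and more harmful, move up in ratio before trying acidic mixing, which costs more expression with C14-PEI. If all three aggregate or injure the cells, alter the mixing conditions or dose and retest. If R stays small, is tolerated and produces enough luciferase, take R into the flasks.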